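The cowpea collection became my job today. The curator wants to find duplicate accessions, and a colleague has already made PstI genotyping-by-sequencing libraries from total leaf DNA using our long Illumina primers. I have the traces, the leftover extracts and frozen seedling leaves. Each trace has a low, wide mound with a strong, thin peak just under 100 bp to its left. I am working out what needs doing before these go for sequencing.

Ordinarily I would assume dimer and size-select, but that erases the peak whatever its source and leaves the competition during PCR untouched. In common bean, a similar product near 90 bp depends on mitochondrial DNA, apparently through partial primer annealing. That evidence does not cover cowpea, so I need controls.

I will prepare reactions from cowpea total, mitochondrial, nuclear and chloroplast DNA, plus lambda and water. If lambda or water produces it, I will chase reagents. If only total and mitochondrial DNA do, I will remake the libraries.

That means grinding frozen leaf into Triton buffer (0.5% Triton X-100, 100 mM Tris-HCl at pH 8, 50 mM NaCl, 1% beta-mercaptoethanol), spinning at 200 g for 10 minutes and extracting the pelleted nuclei. Organelle DNA leaves with the supernatant.

To destabilize partial matches, I will anneal at 72°C, if our primers allow it. Between a 2-minute start at 95°C and a 5-minute finish at 72°C, I will run about 24 cycles of 20 seconds at each temperature. I want to see less peak and a surviving mound before gel-selecting 200 to 500 bp.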